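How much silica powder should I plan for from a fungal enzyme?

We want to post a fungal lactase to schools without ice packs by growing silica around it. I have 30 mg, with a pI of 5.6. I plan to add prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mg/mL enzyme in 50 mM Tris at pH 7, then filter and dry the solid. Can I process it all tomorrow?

Best answer: You might collect almost nothing. Acidic proteins can escape capture in Tris, probably because they attract negatively charged silica poorly. Adding magnesium can make precipitate while leaving most protein dissolved.

Start with 50 mM glycine at pH 7.4, without Tris or additives, and watch the pH because glycine barely buffers there. Capture can be nearly complete, but the evidence is narrow, so try 1 mL in each buffer first. After an hour, spin at 14,500 × g and wash with water. Scale up whichever leaves less protein in the supernatant and wash combined.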